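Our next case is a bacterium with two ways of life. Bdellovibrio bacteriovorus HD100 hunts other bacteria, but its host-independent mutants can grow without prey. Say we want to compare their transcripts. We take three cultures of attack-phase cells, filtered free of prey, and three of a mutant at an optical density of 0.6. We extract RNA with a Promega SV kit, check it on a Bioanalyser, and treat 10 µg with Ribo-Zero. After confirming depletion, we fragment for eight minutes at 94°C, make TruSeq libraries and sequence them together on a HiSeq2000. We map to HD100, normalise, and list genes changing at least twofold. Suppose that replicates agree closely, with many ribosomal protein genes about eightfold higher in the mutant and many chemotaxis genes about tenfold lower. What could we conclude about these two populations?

Let's walk along the workflow and ask whether it could manufacture this pattern. The silica column loses very small RNAs, Ribo-Zero can remove some unintended transcripts, and hot fragmentation and library amplification favour some sequences. However, we compare each gene with itself under the same chemistry, so those biases largely cancel. Ribo-Zero targets ribosomal RNA, leaving ribosomal protein messages essentially alone. The twofold cutoff affects borderline genes, but hardly touches coordinated changes of eightfold or tenfold.

Filtration deserves a separate look because only one population undergoes it. Besides removing prey, it selects small, free cells and takes time, during which messages can decay. That selection is what we intended, and with prompt harvesting, handling is unlikely to explain two large, opposing shifts that fit the cells' known behaviour. Residual prey RNA would mostly cost us reads, since little will map to HD100.

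We should also ask what our comparison separates. Attack-phase cells swim without replicating, whereas the mutant culture is growing and contains mixed stages. Genotype, medium and growth state therefore change together, which limits claims about cause while leaving the difference real.

We can conclude that the mutant population devotes much more of its messenger RNA to protein-making machinery and much less to chemotaxis, as we would expect for growing cells compared with hunters. These are relative abundances averaged over each population. To attribute any change specifically to host independence, we would also need wild-type cells growing inside prey.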